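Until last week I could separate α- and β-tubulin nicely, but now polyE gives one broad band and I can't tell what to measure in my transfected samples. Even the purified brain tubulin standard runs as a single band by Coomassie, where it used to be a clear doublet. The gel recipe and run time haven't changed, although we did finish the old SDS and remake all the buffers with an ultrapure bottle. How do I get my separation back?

The ultrapure SDS is almost certainly responsible. Separation of α- and β-tubulin depends on the SDS source, because cheaper grades contain longer-chain alkyl sulfates, particularly tetradecyl sulfate, that pull the subunits apart. With very pure SDS they can run together.

Reorder the old product, or borrow a lower-purity grade, around 95%, whose certificate of analysis shows appreciable C14 content. Remake the running buffer first, at the usual 0.1%, since it supplies most of the SDS during the run, and ideally use it in the gel and sample buffer too. Test 1 to 2 µg of brain tubulin by Coomassie before using your samples. Once the doublet returns, note the lot and reserve that bottle for tubulin.

If it doesn't, check the pH of the remade buffers, especially the resolving Tris at 8.8 to 9, and make sure nobody adjusted the Tris-glycine running buffer with acid. If you're stuck with pure SDS, try a 7.5% gel with the resolving buffer raised to about pH 9.2, or include 4 to 6 M urea. Confirm band identities with subunit antibodies, as migration can change. If you're expressing TTLL11 in HEK293T cells, polyE can also detect an unidentified substrate between α and β, so leave that band out of your tubulin measurements.

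Meanwhile, you can measure the merged band as overall polyE (including any comigrating substrates) relative to total tubulin, provided it isn't saturated. Rerun those lysates for any α versus β comparison, since splitting a broad band by eye won't be reliable.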